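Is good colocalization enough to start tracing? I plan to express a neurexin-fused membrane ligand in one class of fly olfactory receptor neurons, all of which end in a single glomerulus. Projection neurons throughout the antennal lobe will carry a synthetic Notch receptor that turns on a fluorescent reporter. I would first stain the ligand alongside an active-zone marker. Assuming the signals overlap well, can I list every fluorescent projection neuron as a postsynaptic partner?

No. An overexpressed neurexin fusion can reach active zones and still label projection neurons belonging to other glomeruli. My bet is that ligand sitting outside synapses does it, though that fusion might just present more active ligand. Either would get past your stain.

Labs get different results with these constructs, so test yours on cells that should stay dark. With the same driver, express neurexin, synaptobrevin and syndecan fusions in separate flies, using a receptor with neuroligin's intracellular domain. Image 10–20 lobes per ligand, plus driverless controls. Follow each labeled uniglomerular neuron to its dendrites and score it as inside or outside your glomerulus. The outside count matters most.

Synaptobrevin and syndecan fusions confine uniglomerular labeling to donor glomeruli, but they can miss partners, so run both. If a ligand's outside count exceeds background, my first try would be another domain or a lower dose, followed by a recount.

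Keep whichever ligand finds the known partners while leaving other glomeruli at background, and call anything new a candidate until electron microscopy or paired recordings confirm it.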